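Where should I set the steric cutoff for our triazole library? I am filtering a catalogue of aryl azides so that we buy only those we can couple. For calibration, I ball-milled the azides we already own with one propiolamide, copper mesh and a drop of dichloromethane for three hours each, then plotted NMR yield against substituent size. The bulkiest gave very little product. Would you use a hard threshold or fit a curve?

Do neither yet, because those yields could exclude usable azides. Rerun the bulky ones with one equivalent of sodium ascorbate, taking internal-standard NMR readings at 3, 6 and 8 h and going longer if product is still accumulating. Copper metal seems to need no reductant, yet ascorbate plus a full day's shift of milling can turn an apparent failure into a useful yield. This is known for very few substrates, so pair each with an additive-free run. Set your cutoff from the final yields, using the same conditions across the calibration set.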